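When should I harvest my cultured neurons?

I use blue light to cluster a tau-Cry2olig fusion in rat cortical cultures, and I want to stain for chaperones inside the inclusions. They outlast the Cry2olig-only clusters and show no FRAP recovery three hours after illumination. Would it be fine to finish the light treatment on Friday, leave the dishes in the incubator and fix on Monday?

Fix on Friday until you know how long they last. Brief FRAP misses slow loss, and outlasting controls says little about a weekend. In worm neurons, TDP-43::Cry2olig inclusions can be immobile six hours into darkness yet dissolve near twelve.

Experience varies between labs, so test your tau cultures directly. Fix separate dishes at 0, 1, 6, 12, 16, 24 and 72 hours after lights-off. Subtract matched unilluminated inclusion counts per cell, then divide by the starting difference. Harvest only at delays where that ratio is still about one.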